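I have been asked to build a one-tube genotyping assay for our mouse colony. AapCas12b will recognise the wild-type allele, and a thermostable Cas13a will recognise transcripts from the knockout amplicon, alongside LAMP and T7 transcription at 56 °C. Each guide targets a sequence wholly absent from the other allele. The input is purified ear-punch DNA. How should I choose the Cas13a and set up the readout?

Most people would worry about guides confusing the alleles, but these have no near-identical sequences to distinguish. Recognition is only half of the job, though. Both active enzymes will then be loose among both reporters, and in any such arrangement the less selective enzyme can write into its partner's channel. Perfect target recognition does nothing to stop that.

AapCas12b is known to be capable of cutting RNA reporters, among them the mixed-base reporter I would buy for TccCas13a. A wild-type mouse could show both colours and be scored as heterozygous, and we would set up matings that could never give knockouts. Water controls would look fine, since they never activate Cas12b. The pairing has worked elsewhere without apparent trouble, and nobody knows why results differ, so I need my own test.

I will first put abundant known wild-type DNA into a trial mixture containing TccCas13a and its reporter, and watch the RNA channel for an hour against a no-target tube. If they match, I can keep that enzyme. If wild-type DNA lights the channel, I will reserve TccCas13a for internal-control use and read the knockout with HheCas13a and poly(U), an RNA that AapCas12b leaves alone. After screening primers and guides for a usable one-pot HheCas13a signal, I will start with 80 nM of each complex, 4 µM poly(T) DNA reporter and 1 µM poly(U), then run a blank and all three known genotypes.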